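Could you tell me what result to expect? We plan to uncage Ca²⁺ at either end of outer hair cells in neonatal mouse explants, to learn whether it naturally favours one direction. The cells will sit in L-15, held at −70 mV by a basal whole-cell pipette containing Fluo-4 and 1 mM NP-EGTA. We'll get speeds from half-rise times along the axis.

Notice that every cell will be connected to a supply of something that captures what you are tracking. When a measuring reagent takes part in the process, the result describes cell and reagent together, however healthy the preparation seems. Yeast researchers meet this with EdU, a label for DNA replication that, for unknown reasons, can itself obstruct replication in a chromatin assembly mutant.

Your cage is a chelator, and the pipette keeps renewing it while removing the cell's own buffers. That probably weakens signals heading towards the pipette. Expect something like 6 µm/s towards the base and twice that towards the apex. It will look like a natural preference, but intact cells carry the signal at nearly 20 µm/s either way, although a small real difference remains possible.

To answer your question, leave the cells unpatched and load both compounds as AM esters. Use 20 µM each in DMEM with 250 µM sulfinpyrazone for 40 minutes at 37°C, rinse three times, and image straight away. Begin with flashes of about 5 ms. Losing control of concentration is the smaller cost, provided that you compare similarly sized responses from the same loading batch.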